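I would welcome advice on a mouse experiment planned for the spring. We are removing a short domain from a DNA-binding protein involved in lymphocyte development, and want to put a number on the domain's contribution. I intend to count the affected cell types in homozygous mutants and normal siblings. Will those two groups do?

Stain several littermates of each genotype for a retained part of the protein, and if homozygotes overexpress it, add deletion-over-null mice. Two groups would then confound domain with dose. The known case is Pax5 in mouse pro-B cells, where losing CRD1 raises protein two- to threefold, and a null partner allele brings it down and intensifies the defect. Surplus protein probably compensates, but one copy may also overstate the harm. If your level is unchanged, keep two groups. Otherwise, phenotype Δ/−, Δ/Δ, +/− and +/+ together and report both doses with protein levels.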